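Dear student,

Culturing mouse marrow with the growth factor GM-CSF is meant to supply dendritic cells for immune studies. The customary harvest comes at one week, which suits one progenitor type. Another looks useless then, yet delivers in week three, probably after working through several intermediate forms.

Something similar happens with morpholinos, synthetic molecules that make cells omit part of an RNA. Their effect peaks within days in flat cultures but can keep rising for a month in lab-grown retina, possibly because entry and RNA turnover are slow. In each case, an inherited schedule gets a working system written off.

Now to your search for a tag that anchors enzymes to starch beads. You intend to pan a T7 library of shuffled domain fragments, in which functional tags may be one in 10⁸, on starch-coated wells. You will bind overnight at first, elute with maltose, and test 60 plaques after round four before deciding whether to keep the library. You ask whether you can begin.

Your decision rests on a single inspection at a conventional time, when something still developing would look like something that never will. The tag is your tardy progenitor, and the plaque test is your first-week harvest, so you could throw away a library that contains what you need. Longer incubation is no substitute here, since the gains compound with each cycle of selection.

The evidence is thin, but net enrichment of T7 carbohydrate binders can be only about 15-fold per round, despite multivalent display and sugar elution. Your tag would stand at one in 2,000 after round four, giving you about a 3% chance of picking it. It needs at least six rounds to reach 10%. Before you begin, extend the schedule to eight, and run a known binder, diluted to one in 10⁸, in separate wells. Its rise should show when a negative result starts to mean something.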